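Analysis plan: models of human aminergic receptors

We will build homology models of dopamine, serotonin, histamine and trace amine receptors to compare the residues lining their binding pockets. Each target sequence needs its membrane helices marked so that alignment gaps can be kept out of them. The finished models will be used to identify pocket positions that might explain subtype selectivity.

Helix assignments will come from Swiss-Prot or, where annotation is lacking, from CCTOP, a consensus constrained by experimental evidence. General benchmark rank will play no part in this choice. OCTOPUS and MEMSAT-SVM score well overall, yet in one setup, at least, they miscount about half of a human GPCR collection. A missed helix could admit alignment gaps that misplace pocket residues.

Because laboratories disagree even on the ranking of tools, any single predictor must qualify in our pipeline. We will run HMMTOP, TMHMM and up to two others on about 50 full-length GPCRs with well-supported counts, covering the large subfamilies. Qualification for counting helices requires roughly 90% agreement or better, with no weak subfamily. For tools falling short, we will examine settings, trimming and parsing in a few failures, and keep the default sources if errors remain.

Seven helices can still be wrongly placed, so each assignment will also be compared with its template structure. Targets will proceed to modeling once any conflicts are resolved.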